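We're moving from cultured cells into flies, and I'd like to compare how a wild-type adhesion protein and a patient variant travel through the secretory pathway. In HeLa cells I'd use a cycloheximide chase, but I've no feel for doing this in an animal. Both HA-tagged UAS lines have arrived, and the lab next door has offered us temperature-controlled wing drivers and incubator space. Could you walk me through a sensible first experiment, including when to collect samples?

I'd start with a short temperature pulse in larval wing discs and follow the first wave of protein to the surface. Cross each line to hh-GAL4 or nub-GAL4 with tub-Gal80ts at 18 °C, ideally with both transgenes at the same landing site so expression is comparable.

At third instar, around days 8 to 10, move vials to a 29 °C water bath. Fix about ten discs per genotype at 0, 2, 3, 6 and 24 hours, using 4% formaldehyde for 20 minutes. Two hours can already label well-separated cells with ER dots around the nucleus, even for wild type, letting you follow trafficking in single cells. Search at high magnification through the full cell height.

Stain for HA with Calnexin 99A (ER), GM130 (Golgi) or E-cadherin (junctions). Score the fraction of signal at the cell surface, comparing cells of similar brightness, since overexpression itself can cause retention. If HA is extracellular, staining without detergent confirms delivery.

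Next, use the shortest pulse that gave clear signal, return to 18 °C, and collect at 0, 1, 2, 4, 6, 12 and 24 hours. Protein can reach the Golgi in about an hour and the surface in two, but timings depend on protein and driver, so calibrate with wild type. This chase is softer than cycloheximide because repression returns gradually and mRNA lingers, and cooling also slows trafficking. It can reveal gross defects but may miss modest delays.

For a sharper stop, culture dissected discs in Schneider's medium with about 100 µg/ml cycloheximide for up to four hours. If the difference is a matter of minutes, RUSH constructs are the better tool.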